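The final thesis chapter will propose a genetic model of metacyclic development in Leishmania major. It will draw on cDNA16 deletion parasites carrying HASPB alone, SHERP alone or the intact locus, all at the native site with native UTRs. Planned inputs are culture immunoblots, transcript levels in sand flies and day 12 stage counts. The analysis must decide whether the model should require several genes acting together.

The usual first move is to infer cooperation from two failed single-gene rescues. However, these lines can lack detectable protein in flies despite culture protein and fly transcript.

We will therefore immunostain and stage gut parasites from each, alongside intact-locus, wild-type and deletion controls. A gene will enter the model as insufficient only if it fails to rescue with normal protein while the intact locus succeeds. Absent protein with scarce metacyclics could be the reason for arrest or its outcome, so in that case the chapter will retain both single-gene and cooperative models.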